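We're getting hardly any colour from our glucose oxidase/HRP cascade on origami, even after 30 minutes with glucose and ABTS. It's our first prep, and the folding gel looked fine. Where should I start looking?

Start by checking whether both enzymes actually made it onto the origami. Poor loading is my first suspect in a first prep, and a folding gel won't reveal it.

Take three aliquots with ABTS. Give one about 100 µM hydrogen peroxide, where rapid green means the HRP works. Give the second glucose and about 10 nM free HRP, where colour means the glucose oxidase works. Alongside the third, which gets glucose alone, run both free enzymes at the concentration you expect on the origami.

If either enzyme is missing its activity, test its conjugate alone. An active conjugate points to loading, so remove spare staples and unconjugated oligo, then reload with a threefold excess per handle overnight at room temperature. An inactive one needs remaking, and neither should go through the folding ramp.

If the free pair fails too, look at the assay. Azide inhibits HRP, while leftover DTT or TCEP bleaches the product. Try 2 mM ABTS and 10 to 50 mM glucose at pH 6 to 7 with 10 mM magnesium, reading at about 415 nm, as pH 8 folding buffer gives weak colour. Make the glucose the day before so that its anomers equilibrate.

If everything works separately, you may simply have too little material after purification, so measure the recovery and try 2 to 5 nM origami.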